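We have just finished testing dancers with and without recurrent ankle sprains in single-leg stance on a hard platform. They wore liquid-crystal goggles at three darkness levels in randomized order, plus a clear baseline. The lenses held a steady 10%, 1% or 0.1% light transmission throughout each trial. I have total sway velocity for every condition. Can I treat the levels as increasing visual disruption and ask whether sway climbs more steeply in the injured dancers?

Your lenses held a steady transmission throughout each trial, so the levels differ only in how much light they admit. Ordering becomes doubtful with strobing lenses, whose higher settings block more vision while also flickering more slowly. Nothing flickers here, so your ordered analysis is appropriate.

Express velocity as 100 × (condition − baseline) / baseline. Code the levels 1, 2 and 3, since they are equally spaced in log transmission. Fit group, level and their interaction with a random intercept for dancer, and check the fit for curvature. A two-sided test of the interaction tells you whether the slopes differ.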